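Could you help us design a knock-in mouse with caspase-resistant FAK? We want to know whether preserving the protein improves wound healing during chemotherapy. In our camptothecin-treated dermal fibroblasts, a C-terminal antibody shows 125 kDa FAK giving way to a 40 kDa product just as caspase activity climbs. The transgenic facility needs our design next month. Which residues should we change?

Before choosing residues, find out whether that product requires FAK at all. Genotoxic drugs can induce FRNK, a separately transcribed 40 kDa protein sharing FAK's C terminus, while FAK is lost independently. That would reproduce your blot, caspase timing included, and your mouse would still make the band.

Give camptothecin to fibroblasts whose FAK is eliminated by an upstream exon disruption, verifying that FRNK's internal promoter and exons remain. If the band still emerges, postpone the mouse and investigate FAK loss separately. If it requires both FAK and caspase activity, begin mapping sites.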